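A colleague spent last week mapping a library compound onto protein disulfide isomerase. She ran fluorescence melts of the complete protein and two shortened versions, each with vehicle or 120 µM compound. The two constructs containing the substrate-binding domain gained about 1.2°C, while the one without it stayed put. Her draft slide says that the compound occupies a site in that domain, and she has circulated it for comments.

Run 120 µM CHAPS beside the compound on all three constructs, keeping buffer and DMSO constant. A hydrophobic domain can gain this much stability from indiscriminate contact, so if the detergent follows the same pattern, the melts cannot support the slide. Check its shift against vehicle without assuming a size or sign, since published experience is inconsistent and detergents sometimes lower melting temperatures. The word "site" also requires saturable binding with credible stoichiometry in a separate assay, such as surface plasmon resonance. Until then, the slide should say "domain-dependent interaction."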